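A reagent chosen for one target will often accept a second, and its two products can look alike. Protein chemists attach maleimide dyes to a sulfur atom on one chosen amino acid. If that site is blocked and the incubation drags on, the dye settles on amines. The protein still glows and still responds in binding assays, so the wrong product passes inspection.

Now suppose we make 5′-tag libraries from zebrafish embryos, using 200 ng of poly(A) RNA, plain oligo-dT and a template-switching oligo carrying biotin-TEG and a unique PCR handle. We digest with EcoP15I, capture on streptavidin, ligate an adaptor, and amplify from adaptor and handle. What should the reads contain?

Again we select for a label, and selection accepts whatever acquires it. Our labelling agent is reverse transcriptase, and the second target is probably the primer, copied to its free 5′ end and joined to the handle. That route is untested, but suspect primer-derived reads among the true tags, leaving less depth than you paid for.

Put 5′ biotin-TEG on the oligo-dT as well. Limited evidence says this suppresses such byproducts, by an unknown amount. Poly(A)-end fragments will now bind the beads, but without the handle they should not amplify exponentially. Try both primers on one embryo RNA sample and count unfiltered reads containing primer sequence in either orientation. The modified primer should give fewer.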